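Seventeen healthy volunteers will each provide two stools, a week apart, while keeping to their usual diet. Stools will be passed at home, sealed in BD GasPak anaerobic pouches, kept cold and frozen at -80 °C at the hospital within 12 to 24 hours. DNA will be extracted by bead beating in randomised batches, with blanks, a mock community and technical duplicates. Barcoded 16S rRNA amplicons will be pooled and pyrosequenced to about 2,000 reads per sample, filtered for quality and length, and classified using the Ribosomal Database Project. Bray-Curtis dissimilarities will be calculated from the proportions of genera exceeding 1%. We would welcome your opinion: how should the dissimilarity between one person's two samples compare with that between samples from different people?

Let's picture two piles of comparisons: 17 within-person pairs, and all the pairs between people. Adults carry individual, fairly stable gut communities, and a week on the usual diet changes them only modestly. What could make our piles merge?

We might worry about the journey to the freezer, since oxygen and delay could let some organisms grow while others die. To change our answer, that would have to make everyone's stool converge, or scramble each sample by as much as people differ. But cold slows growth sharply, the pouches limit oxygen, and freshly dead cells still yield DNA. We expect small shifts, largely shared by both visits, so storage shouldn't erase individual differences.

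Next, we have only 2,000 reads. A genus at 1% gives about 20, with counting noise of roughly four or five. However, Bray-Curtis is driven by abundant genera, which we measure much more precisely, and our technical duplicates will show that noise floor.

So we expect a person's two samples to be clearly more alike than samples from different people. As rough estimates, we might see dissimilarities of 0.15 to 0.3 within people and 0.35 to 0.6 between them, with some overlap and technical duplicates lowest of all.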